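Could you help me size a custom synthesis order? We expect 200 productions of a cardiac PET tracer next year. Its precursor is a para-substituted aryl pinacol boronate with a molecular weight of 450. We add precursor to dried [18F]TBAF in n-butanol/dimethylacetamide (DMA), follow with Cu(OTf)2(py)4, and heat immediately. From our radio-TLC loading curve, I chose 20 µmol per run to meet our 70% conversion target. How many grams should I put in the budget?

Hold the order until you have remeasured that curve with the copper and fluoride stirred together for 5 minutes at room temperature before the precursor goes in. Your curve describes a reaction in which copper arrives last. Changing the sequence can roughly double conversion when precursor is scarce, so 20 µmol may be well above your real requirement.

Begin at 7 µmol, which is 3.15 mg of your boronate, dissolved in 300 µL DMA. Separately dissolve one equivalent of copper complex, about 4.9 mg, in 100 µL DMA. Dry the fluoride using 0.75 µmol tetrabutylammonium bicarbonate and redissolve it in 200 µL n-butanol. Add the copper, give it the five-minute stir, and only then add the boronate. Stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.

Run this several times alongside your present sequence at the same loading. Support for the effect is limited, and a purchase should rest on how your own compound behaves.

If the gain holds, build the new curve with the stir in every run. Keep copper equimolar and n-butanol:DMA at 1:2. Step down while you remain reliably above 70%, or step up if you fall short. Pick the heating time t, in minutes, with the largest conversion × 2^(−t/109.7).

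Next, take the chosen conditions through purification, since isolated yield will be lower than TLC conversion. Co-inject the fluorinated reference on HPLC, and confirm with an authentic sample that the protodeboronated arene is resolved, as it could compete for your cardiac target.

Finally, calculate grams as runs × µmol per run × molecular weight / 1,000,000. Your present plan needs 1.8 g. Should 7 µmol prove sufficient, you would need 0.63 g. Add your usual allowance for validation and failed batches to whichever figure your measurements support.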